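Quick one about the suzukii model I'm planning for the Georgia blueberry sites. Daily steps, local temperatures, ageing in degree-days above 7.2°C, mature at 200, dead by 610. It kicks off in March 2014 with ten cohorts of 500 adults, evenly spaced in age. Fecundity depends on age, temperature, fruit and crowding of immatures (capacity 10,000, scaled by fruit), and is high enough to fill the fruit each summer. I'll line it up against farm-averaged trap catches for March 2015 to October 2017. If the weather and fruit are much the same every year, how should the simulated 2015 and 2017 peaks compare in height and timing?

Let's start with what a burn-in needs in order to work. The population must turn over several times, generations must mix, and something must pull abundance towards a level independent of where we began. Without those properties, our arbitrary 5,000 founders could still be shaping the 2015 peak.

We can check turnover first. With a rough annual mean of 19°C in southern Georgia, we accumulate a little over 4,000 degree-days a year. That is about seven maximum lifespans, or roughly ten or more generations, before the trap comparison begins. The founders themselves are gone within the first few months.

Could their numbers carry through their descendants? They would in a model with unrestricted growth, where doubling the founders doubles everything afterwards. Here, though, the flies fill the fruit in summer 2014. Starting with more or fewer changes how soon we reach that ceiling, but the population heading into winter is set by fruit, crowding and weather.

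Their ages might also leave an echo as generation waves. For that to matter, we would need a narrow breeding window that kept cohorts in step. Our adults span 200 to 610 degree-days, about twice the time taken to mature, and we start with their ages spread out, so generations overlap heavily. Winter may bunch the ages again, but it does so in much the same way every year.

We should therefore expect the simulated 2015 and 2017 peaks to have essentially the same height and timing, with small differences following whatever differences remain in weather and fruit. The model should have settled into its annual cycle by March 2015, so the planned lead-in is adequate, and a large difference between those years in the traps would not be explained by our founding population.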